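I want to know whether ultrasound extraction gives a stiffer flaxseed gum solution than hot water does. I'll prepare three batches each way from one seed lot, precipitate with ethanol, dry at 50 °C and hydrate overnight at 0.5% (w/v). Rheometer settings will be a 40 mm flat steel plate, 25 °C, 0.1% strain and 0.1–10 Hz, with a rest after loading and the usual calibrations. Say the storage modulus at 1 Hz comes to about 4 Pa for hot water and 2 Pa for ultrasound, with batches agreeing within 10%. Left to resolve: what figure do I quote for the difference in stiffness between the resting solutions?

A gum chain spends the night taking up water and forming entanglements and weak associations with its neighbours. Its roughest treatment on the day is being transferred and squeezed under the plate, which can break some of those contacts. The rest after loading lets them re-form. To create a twofold difference, recovery would have to remain far less complete in one preparation, which is unlikely with an adequate rest and would show as a modulus still climbing.

The chain then experiences an oscillation that displaces it by only one thousandth of the gap, with a stress of roughly 2–4 mPa. Hydrated polysaccharide networks usually remain linear to strains of several percent or more. This one would have to be tens of times more fragile for 0.1% strain to disrupt it, so the measurement should leave the resting structure intact. A brief amplitude sweep would document that.

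Such gentle motion does raise the question of whether the instrument can feel the response. With a 40 mm plate, the torque is roughly 25–50 nN·m, which is small but within the oscillatory range of a good research rheometer. Agreement within 10% argues against noise dominating. For a gap near 1 mm, sample inertia at 1 Hz corresponds to only about 0.04 Pa, although the top of the frequency sweep deserves more caution. Keeping the rim covered also prevents drying during the wait.

The figure to quote is about twofold, with the hot-water gum the stiffer: a storage modulus of about 4 Pa against 2 Pa, so ultrasound gives a value about 50%, or 2 Pa, lower. It should be stated for 0.5% (w/v), 25 °C, 1 Hz and 0.1% strain, with the batch spread. It fairly represents the resting solutions at that frequency, though the ratio may differ at others.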